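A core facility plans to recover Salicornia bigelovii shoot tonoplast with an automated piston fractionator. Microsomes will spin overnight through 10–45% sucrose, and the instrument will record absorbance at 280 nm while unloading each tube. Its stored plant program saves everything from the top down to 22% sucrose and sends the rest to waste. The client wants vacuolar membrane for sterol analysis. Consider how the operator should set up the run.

1. Collection stops at 22% sucrose, so what could go to waste?

Much of the tonoplast could. From these shoots it bands overnight at an estimated 1.12 g/mL, or 26–31% sucrose, however the tube is unloaded.

2. Can the absorbance trace locate it?

No, because other membranes also absorb. Blot equal proportions of every fraction for V-ATPase, with plasma membrane H⁺-ATPase and PsbA as contaminant markers.

3. What should the operator do?

Reprogram the instrument to save the whole continuous gradient, calculate each fraction's share of total V-ATPase and pool the peak for sterol analysis.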